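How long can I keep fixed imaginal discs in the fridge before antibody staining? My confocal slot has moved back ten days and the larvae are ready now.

Ten days is usually fine for fixed discs, although a few days is safer for sensitive epitopes. I would fix and stain now, then store the stained discs, because they generally keep well for a couple of weeks and you can check the staining before your slot.

Fix inverted larval heads in 4% formaldehyde in PBS for 20 minutes at room temperature, wash three times, and stain as usual. Mount in an antifade medium such as Vectashield, seal with nail polish, and keep the slides flat in the dark at 4°C. Use a spacer if you need to preserve the three-dimensional shape.

If you would rather stain later, wash out the fixative thoroughly, since prolonged fixation can mask epitopes. Keep the samples at 4°C in PBS with 0.02% sodium azide and no detergent, and start staining two or three days before imaging. Leave the discs attached to the carcasses so they are harder to lose. Methanol at minus 20°C suits longer storage, but it ruins phalloidin staining and can destroy GFP fluorescence and some epitopes.

Phospho-specific stains and weak fluorescent reporters are the least forgiving, so stain those straight away and treat controls identically. As a backup, flip the parents into fresh vials in four or five days, which at 25°C should give you wandering larvae around your new slot.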